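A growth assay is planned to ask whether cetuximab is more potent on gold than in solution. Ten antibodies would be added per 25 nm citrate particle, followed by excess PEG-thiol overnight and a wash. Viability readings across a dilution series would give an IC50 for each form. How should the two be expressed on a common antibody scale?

The antibody dose is nC, where C is particle concentration and n is antibodies retained per particle. Assuming ten therefore inflates the IC50 by 10/n. After backfilling and washing, unmodified cetuximab can be undetectable, making that comparison meaningless. A sulfur-terminated PEG linker gives n near five.

Working at 4 °C, react cetuximab overnight with 2.5 equivalents of 5 kDa OPSS-PEG-SVA in HEPES-buffered saline, pH 8.6. Incubate ten antibodies per bare particle for two hours, backfill overnight with a large excess of 5 kDa methoxy-PEG-thiol, and wash.

For a 1 cm path, C = A₄₅₀/(1.1 × 10⁹) mol/L. Strip a sample with DTT, heat in SDS at 95 °C for 15 minutes, and pellet the gold. SDS-PAGE of the supernatant against unmodified and PEGylated standards gives antibody moles, and dividing by particle moles gives n.

Because labs differ in their results, blot the finished particles against EGFR with an antibody-free control, accepting plain adsorption only if it passes. Otherwise use the linked batch, and multiply its particle IC50 by the measured n.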